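Dear colleague,

A fly geneticist would naturally assume that a full heat shock best operates a heat-activated gene. Yet when that gene starts DNA replication in salivary glands, 35 °C synchronises the nuclei better than 37 °C. The hotter pulse probably stalls transcription, from which cells recover unevenly. A stimulus can be strong enough to spoil its own effect. Now consider your proposal.

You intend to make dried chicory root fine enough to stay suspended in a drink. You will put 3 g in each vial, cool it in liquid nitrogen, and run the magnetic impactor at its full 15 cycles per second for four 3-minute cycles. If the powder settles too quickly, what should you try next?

Your top rate resembles the hotter pulse, though the mechanisms differ. If it overshoots, you could abandon a perfectly usable root as too gritty.

Slow the impactor before adding time. Dried root can be twice as coarse at 15 as at 10, and even ten cycles leave it about as coarse as four. That rests on a single root and mill, so try 8, 10 and 12 beside your present setting, keeping load and timing fixed. Take the rate with the smallest measured particles, and then find the shortest grind beyond which they stop shrinking.

With best wishes.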